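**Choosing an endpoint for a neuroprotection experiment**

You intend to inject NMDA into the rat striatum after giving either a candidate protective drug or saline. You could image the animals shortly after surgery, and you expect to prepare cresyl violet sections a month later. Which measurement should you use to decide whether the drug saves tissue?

**Likely trouble.** Expect the measurements to disagree, and check by how much in striatum. In midline thalamus at 7 T, one-hour T2 brightness identifies successful infusions, but this oedema averages five times the final lesion and is highly variable. Low-magnification cresyl violet gives about half the volume seen with the neuronal marker NeuN.

**Causes of a stain mismatch.** Glia taking up cresyl violet could disguise the edge, or living neurons could stop showing NeuN, with neither account clearly ahead. Examine disputed tissue at high magnification for surviving neurons.

**Check.** Experience differs among labs. Before the main experiment, scan a few rats given only NMDA or vehicle at one and 24 hours. Trace adjacent sections blind with both stains, and confirm any screening cutoff in another batch.

**Action.** Stain every fourth 40 µm section for NeuN, sum the unlabelled areas and multiply by 0.16 mm. A faint scan after drug treatment could reflect protection, so reserve scan screening for setting up your infusion technique. Keep faint-signal rats in both study groups, and judge the drug on NeuN volume.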